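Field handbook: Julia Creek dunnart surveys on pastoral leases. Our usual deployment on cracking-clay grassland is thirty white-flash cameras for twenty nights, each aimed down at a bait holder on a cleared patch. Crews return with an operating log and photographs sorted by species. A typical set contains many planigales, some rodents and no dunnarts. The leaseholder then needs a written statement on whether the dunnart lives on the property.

1. **Set the other species aside.** They prove that the cameras fired, but resident dunnarts may rarely approach. Expect roughly a tenth of the nightly detections that box traps would give. Avoidance of the flash or bare ground is an untested explanation.

2. **Obtain dunnart detection data for this setup at occupied sites.** Everything else depends on this step. If none exist, alternate cameras and box traps on the same occupied grids, removing camera bait during trapping so that it does not compete.

3. **Estimate p for each method.** Divide independent detections by working trap-nights. Require ten-minute gaps between camera events, because one visit produces many photographs.

4. **Calculate the chance of any detection.** For n trap-nights, P = 1 − (1 − p)^n. At a rough planning rate of one event per 2,000 camera-nights, our 600 would miss residents about three times in four. Reaching probability C takes ln(1 − C)/ln(1 − p) trap-nights.

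5. **Show the uncertainty.** Recalculate with the count's 95% Poisson limits, and again with ambiguous images included, because small counts give unstable rates. Recaptures, patchiness and sparser populations make P optimistic.

6. **Report P with every blank.** When it is low, write "inconclusive", since the survey supports neither absence nor scarcity.

7. **Recommend box traps for the follow-up.** Set 100 traps 50 m apart, baited with peanut butter and bacon, for seven nights in the cool, dry season. Use several sites and sessions, because a single session can miss residents.

8. **Log traps filled or triggered by other animals.** These are unavailable to dunnarts. Cameras may do better during rat plagues, although that evidence is unpublished.

9. **Check these expectations locally.** The evidence is narrow and other labs' results are mixed. The figures do not cover infrared or drift-fence setups, and cameras beat box traps for many species, including other dunnarts.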